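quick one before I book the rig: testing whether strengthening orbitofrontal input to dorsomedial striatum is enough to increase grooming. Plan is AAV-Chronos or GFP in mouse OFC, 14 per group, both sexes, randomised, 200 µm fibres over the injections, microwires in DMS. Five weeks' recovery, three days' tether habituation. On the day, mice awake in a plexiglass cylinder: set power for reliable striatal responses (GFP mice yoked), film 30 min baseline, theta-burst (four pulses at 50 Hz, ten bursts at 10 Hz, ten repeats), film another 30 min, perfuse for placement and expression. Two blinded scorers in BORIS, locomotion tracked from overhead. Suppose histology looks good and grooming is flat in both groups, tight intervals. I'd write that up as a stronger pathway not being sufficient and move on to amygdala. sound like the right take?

Flat grooming would tell you about a stronger pathway only if the pathway had actually become stronger and stayed that way during filming. Your checks establish something earlier in the chain. Histology shows expression and placement, and setting the power shows that light drives striatal responses before induction. Neither shows that theta-burst stimulation left a lasting increase in transmission.

That matters at corticostriatal synapses, where patterned stimulation can produce potentiation, depression or no change, depending on dopamine, postsynaptic depolarisation and cell type. In an awake mouse, you control little of that. Failed induction would give you good histology, flat grooming and tight intervals, exactly the result you propose to interpret. The GFP group controls for light, heating and tethering, but cannot distinguish failed induction from potentiation with no behavioural effect.

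Other worries carry less weight. Chronos is fast enough to follow 50 Hz, so opsin kinetics are an unlikely obstacle. Light artefacts on the microwires should be small with the fibres in cortex, and would also appear in GFP mice. Overhead tracking should reveal locomotion displacing grooming. Illuminating OFC cell bodies recruits their other outputs too, although that would chiefly complicate a positive result. It does mean that a larger striatal response could partly reflect cortical excitability, so it is best described as increased drive from OFC.

I am quite sure the proposed reading risks discarding this pathway without having tested it, so I would make one addition before booking. Use the existing microwires to record responses to sparse, fixed, submaximal test pulses during baseline and throughout the thirty minutes after induction, deciding beforehand what sustained increase in the short-latency response counts as strengthening. If responses rise and grooming stays flat, report that an acute increase of that size was not sufficient within that window, and move on to amygdala. If responses stay level or fall, the induction needs work and the question of whether stronger OFC input increases grooming remains open.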